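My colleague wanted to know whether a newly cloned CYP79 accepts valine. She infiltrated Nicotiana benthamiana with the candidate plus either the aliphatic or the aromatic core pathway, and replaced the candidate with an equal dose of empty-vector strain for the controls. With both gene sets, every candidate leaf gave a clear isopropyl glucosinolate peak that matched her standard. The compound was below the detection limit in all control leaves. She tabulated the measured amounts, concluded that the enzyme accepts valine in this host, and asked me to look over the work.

Her analysis is sound. The thing to check in this assay is whether leaves make the product without any added CYP79, as they do with benzyl glucosinolate. That host production can disappear when an active CYP79 is expressed. Subtracting the control can then erase real activity, and a second control, an active enzyme of different specificity, is needed to see whether the background holds.

Her empty-vector leaves, however, contain no detectable isopropyl glucosinolate with either gene set. There is no measurable background for the candidate to suppress, and anything hidden below the detection limit is too small to explain a clear peak. An extra enzyme control would not change the answer about valine.

She should go ahead with the ordinary comparison, giving the mean and spread for each pathway and listing the controls as not detected, with the detection limit. Her strain doses were matched, and she tried both core pathways. She should keep the words "in this host", since the experiment does not show what the enzyme does in its native plant.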